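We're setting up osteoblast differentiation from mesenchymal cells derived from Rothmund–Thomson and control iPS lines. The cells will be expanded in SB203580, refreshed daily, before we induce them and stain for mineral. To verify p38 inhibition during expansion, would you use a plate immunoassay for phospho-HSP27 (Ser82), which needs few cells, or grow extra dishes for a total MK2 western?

The economical option measures something two links down a chain, at a point where other chains join. Such a measurement can be very precise and still miss a block upstream, because it cannot tell which enzyme supplied the signal. Good behaviour in a control line doesn't exclude this in another line.

Your plate would count phosphorylated Ser82 whether it came from p38 through MK2 or from elsewhere. Any error would probably make the patient cells look underdosed, tempting you to add drug and confound the mineral comparison.

The specific warning comes from Rothmund–Thomson fibroblasts, where phospho-HSP27 can fail to drop under SB203580 despite p38 inhibition, unlike in normal fibroblasts. It rests on little evidence and its cause is unknown, so whether your mesenchymal cells share it is an open question.

I would grow the extra dishes. Blot cycling vehicle and drug cultures from every line for total MK2, the direct p38 substrate, with the 45–50 kDa range well resolved. You want the vehicle doublet reduced to its lower band, which means that activated MK2 has gone. Put a little of the same lysate through the plate assay, and switch to plates only for lines in which the two agree on your actual feeding schedule.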